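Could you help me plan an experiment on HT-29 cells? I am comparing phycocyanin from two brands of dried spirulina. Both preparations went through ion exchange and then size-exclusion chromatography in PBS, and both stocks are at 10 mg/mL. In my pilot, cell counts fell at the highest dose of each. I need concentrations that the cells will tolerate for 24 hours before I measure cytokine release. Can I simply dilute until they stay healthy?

Yes, a standard titration suits these samples. Dried algae give misleading limits when the powder is homogenised and applied as a crude lysate, because residues from cultivation dissolve along with the cell contents. In that situation, the biomass needs washing in isotonic medium before disruption. Your size-exclusion step has already separated the protein from salts and other small solutes and transferred it into PBS, so you can use the stocks you have.

1. Sterilise both through low-protein-binding filters, then recheck their concentrations. Keep them cold and dark.
2. Seed the cells at the density and serum level planned for the cytokine experiment, since both can influence tolerance.
3. Prepare eight twofold dilutions of each stock, beginning at the dose that reduced your counts. Express doses as micrograms of protein per millilitre.
4. Bring every well to the same proportion of PBS. Include PBS-matched controls, untreated cells and a detergent-killed control, with at least three wells per condition.
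5. Incubate for the whole 24 hours, because a shorter exposure could overstate what the cells will bear.
6. Inspect the cultures, then count live and dead cells, including those floating in the medium. Phycocyanin is coloured and fluorescent, so include protein-only blanks if you switch to a plate-reader assay.
7. Repeat on three separate days. For each preparation, find the highest dose meeting a criterion you set beforehand, such as 90% of the live count in the PBS control.
8. Take about half the lower of those two limits as your shared top dose, so that the brands are compared at equal concentrations. Confirm viability on the cytokine plates themselves.

Check both stocks for endotoxin as you would for any protein going into a cytokine assay. Report the limits as applying to the purified preparations, since they do not describe the original spirulina powders.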